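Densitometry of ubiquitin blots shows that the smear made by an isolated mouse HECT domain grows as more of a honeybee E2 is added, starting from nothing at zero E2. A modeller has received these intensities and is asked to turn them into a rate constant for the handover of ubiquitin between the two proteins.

Each addition raises both total E2 and chargeable E2, so smear = f(total) + g(chargeable). Both terms vanish at zero, and the blank therefore separates nothing. Only g can represent handover, yet limited evidence suggests that f can be substantial with truncated HECT ligases.

Measure f by repeating the titration with a folded, unchargeable catalytic cysteine-to-alanine mutant. Establish that g is possible by showing a reduction-sensitive E2–ubiquitin band without ligase. If the mutant smears, these intensities cannot demonstrate handover. For the constant itself, time the discharge of purified, charged E2 onto ligase without E1.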